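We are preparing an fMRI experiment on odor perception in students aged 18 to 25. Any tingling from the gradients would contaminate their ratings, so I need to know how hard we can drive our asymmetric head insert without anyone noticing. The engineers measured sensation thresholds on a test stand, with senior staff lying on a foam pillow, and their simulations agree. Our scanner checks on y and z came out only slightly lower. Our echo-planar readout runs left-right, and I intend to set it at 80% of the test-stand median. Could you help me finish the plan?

Measure the left-right (x) threshold in the scanner before fixing that readout. In an asymmetric head coil, x can stimulate the nose and forehead while y and z act mainly on the shoulders and chest, so your checks do not validate it.

Two things could have inflated the engineers' value. The x threshold can climb by roughly 20 mT/m for each centimeter the head sits footward. A pillow leaves position unverified, and because the shoulders block further insertion, errors probably run outward. Thresholds also rise with age, especially on x. Your students' median could be a third or more lower, which would overwhelm your margin. Matching simulations do not exclude this.

1. Recruit 20–30 people aged 18 to 25, since individuals vary more than twofold. Retesting the staff would preserve their age bias.
2. Use your actual RF coil at the deepest insertion you will allow. On localizer images, measure the offset from isocenter of the glabella, between the eyebrows.
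3. Starting with x, raise the amplitude to first sensation at several rise times. Refine in small steps and record where it is felt.
4. Repeat at 2 and 4 cm footward.
5. Fit felt versus unfelt outcomes with logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here τ and G are zero-to-peak rise time and amplitude, and φₖ includes mean-centered age and offset. Keep people who felt nothing at the hardware limit.
6. Calculate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for your ages and deepest position. Half will feel that amplitude, so choose a small acceptable probability p and use G50 + logit(p)/β2.

If the resulting readout is too slow, deliberate footward placement can help, although distortion and resolution loss become limiting beyond about 2 cm. These rough magnitudes rest on a single coil, so rely on the slope you obtain from step 4.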